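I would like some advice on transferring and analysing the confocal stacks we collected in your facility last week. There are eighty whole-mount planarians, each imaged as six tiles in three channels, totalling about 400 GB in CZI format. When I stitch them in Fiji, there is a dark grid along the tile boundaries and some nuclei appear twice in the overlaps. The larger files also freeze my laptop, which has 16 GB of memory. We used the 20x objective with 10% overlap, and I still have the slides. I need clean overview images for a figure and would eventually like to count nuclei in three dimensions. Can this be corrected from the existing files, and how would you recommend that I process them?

Yes, both problems can very probably be corrected from the existing files, provided the individual tiles were saved. The dark grid is most likely uneven illumination, and the doubled nuclei suggest that tiles were placed by stage coordinates without proper alignment. A 10% overlap is usually enough.

Transfer the originals by Globus or an external SSD, verify the checksums and keep a second copy. Each animal is about 5 GB, and stitching needs several times that, so use a workstation with 64 GB if possible. On the laptop, give Fiji about 11 GB and open files as virtual stacks, with automatic stitching turned off in Bio-Formats.

Work out the procedure on one animal before batching. First correct the shading with the BaSiC plugin, estimating one flat field per channel from tiles of many animals imaged with the same settings. If the grid persists, use a flat field from a uniform fluorescent slide taken with the same objective and zoom. Then load the corrected tiles into BigStitcher, resave as HDF5, align in three dimensions on the nuclear channel, apply that alignment to all channels and fuse with blending. If nuclei are still doubled, inspect the overlap. A consistent offset suggests failed alignment, while a mismatch that varies along the seam suggests distortion, which affine refinement often fixes.

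For the figure, fuse with twofold to fourfold downsampling, make maximum projections and add a scale bar, using identical display settings for animals you compare. Stitching projected tiles is a quick alternative that your laptop can manage.

For counting, run Cellpose or a trained StarDist 3D model on full-resolution crops, enter the correct voxel size and check several regions by hand. Planarian nuclei are tightly packed, so check now that each spans at least three or four slices and is separable from its neighbours. If not, reimage selected regions at 40x with steps of 1 µm or less. Keep the slides cold and dark until then.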